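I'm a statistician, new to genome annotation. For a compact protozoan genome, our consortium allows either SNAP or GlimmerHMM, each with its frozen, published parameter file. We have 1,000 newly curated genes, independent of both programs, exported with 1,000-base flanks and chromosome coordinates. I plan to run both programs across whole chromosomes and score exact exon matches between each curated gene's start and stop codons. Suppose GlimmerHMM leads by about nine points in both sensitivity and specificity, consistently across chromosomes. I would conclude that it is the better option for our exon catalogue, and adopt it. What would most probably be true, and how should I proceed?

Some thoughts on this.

My first concern would be a reference set that favours one program, but these genes are newly curated and independent of both. The published parameter files might suit this organism unequally. That would matter for a claim about the algorithms, but the consortium permits only those frozen configurations, so the fit of the parameters is part of what is being chosen.

Could the flanks distort anything? In a compact genome, 1,000 bases can include parts of neighbouring genes, whose correctly predicted exons might be counted as false positives. Cutting out fragments also changes the context a gene finder sees. Here, however, prediction runs on whole chromosomes and scoring stays between each curated start and stop codon, so neither problem arises.

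That window does leave out predictions in intergenic sequence, so specificity, which in this field means precision, applies within the curated coding spans. Could GlimmerHMM be hiding enough errors outside them to reverse the ranking? Extending or fusing genes would usually spoil a terminal exon boundary and already be penalized. Wholly spurious genes would escape, but a compact genome leaves limited room for them, and nothing here suggests a large excess from one program. Leading on both measures also argues against it simply predicting more exons.

Chance seems a poor explanation. Exons within a gene are correlated, but nine points across 1,000 genes should comfortably exceed that uncertainty, and consistency across chromosomes argues against one unusual region driving it. Curated genes may be easier than average, which would flatter both programs without obviously changing their order.

Most probably, GlimmerHMM with its published parameters really is the better of the two for this catalogue of coding exons. I would run the comparison as planned and, given that result, adopt it with good confidence.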